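This guidance is for imputing livestock array genotypes to whole-genome sequence. Submitting every variant that passes standard filters can make FImpute abort an entire chromosome over a few megabases. Finished runs also hide local failures. In sheep imputed from a high-density array with Minimac3, the correlation between true and imputed genotypes exceeds 0.9 overall but falls below 0.7 in several megabase-scale regions. On assembly OAR 3.1, these include chromosome 10 at 70–74 Mb and the major histocompatibility complex on chromosome 20 at about 25–28 Mb.

Both regions have few array markers and many sequence variants, and their low accuracy may reflect too few markers to resolve real variation. Alternatively, misaligned duplications or assembly errors could create false variants and inconsistent haplotypes, with the unusual densities only a symptom. Why FImpute aborts is unknown, and the density imbalance does not always stop a run.

For high-density sheep genotypes on OAR 3.1, using FImpute 2.2 without a pedigree, remove 70–74 Mb of chromosome 10 and report it as unimputed. To run the autosomes intact, use Eagle phasing followed by Minimac3, which gives similarly accurate genotype calls. It still imputes that segment very badly, so keep only variants with a Minimac3 R² above 0.4. In sheep, this lifts nearly all 1-Mb windows above 0.9, but expect to lose about a third of intergenic and two-thirds of missense variants.

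With another species, assembly or FImpute setup, run the chromosome intact first. If it aborts, rerun once without a suspect block, such as one that Minimac3 imputes poorly, and once without a block of equal variant count elsewhere. Exclude the suspect block if only its removal helps, and otherwise examine memory, inputs and other regions.

Whatever the software, measure accuracy locally. One way is five-fold cross-validation, masking sequenced animals to array density and withholding them from the reference. Correlate true and imputed genotypes for variants absent from the array, then average within non-overlapping 1-Mb windows. Flag windows that fall well below the rest, taking 0.7 as a rough guide, and treat associations there cautiously.

Submitting every filtered variant remains right for chromosomes that finish, and unusual density alone is no reason to delete a region. By default, exclude from the input only segments that block the run, filter any Minimac3 output on R², and flag the windows that impute poorly.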